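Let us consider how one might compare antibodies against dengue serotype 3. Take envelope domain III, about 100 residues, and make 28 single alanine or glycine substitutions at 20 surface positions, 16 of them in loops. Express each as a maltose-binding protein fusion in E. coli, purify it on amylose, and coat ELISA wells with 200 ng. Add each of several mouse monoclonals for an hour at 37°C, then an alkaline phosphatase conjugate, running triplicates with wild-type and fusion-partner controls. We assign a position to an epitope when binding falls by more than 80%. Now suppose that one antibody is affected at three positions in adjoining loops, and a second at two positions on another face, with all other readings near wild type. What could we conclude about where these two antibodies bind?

The colour reports how much antibody remains on the coated protein after washing. It falls when a substitution removes an important contact, but it could also fall if the domain misfolds or less antigen reaches the well. Amylose purification selects for folded maltose-binding protein and does not guarantee a folded domain III.

If global misfolding were responsible, the same mutants should lose binding to several conformation-sensitive antibodies, and the damaging positions need not cluster. Poor coating or degradation would likewise lower binding across antibodies. Here, each mutant that loses more than 80% of one antibody's signal retains nearly normal binding to the others. The two antibodies thus serve as controls for each other. One that recognised a linear peptide would be a weaker witness to folding, but dependence on adjoining loops suggests a conformational site, and two separate, antibody-specific patterns are hard to explain by general damage.

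A subtler possibility is that a substitution, especially to glycine, shifts a neighbouring loop without itself touching the antibody. This could misassign an individual residue, but it would be unlikely to move a whole cluster to the wrong face.

The reasonable conclusion is that the antibodies recognise distinct epitopes, the first centred on the three positions in adjoining loops and the second involving the two positions on the other face. These are residues critical for binding, and the full footprints will be larger, since only 20 positions were tested and the threshold misses modest contributions. Whether the antibodies can bind simultaneously would require a competition assay.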